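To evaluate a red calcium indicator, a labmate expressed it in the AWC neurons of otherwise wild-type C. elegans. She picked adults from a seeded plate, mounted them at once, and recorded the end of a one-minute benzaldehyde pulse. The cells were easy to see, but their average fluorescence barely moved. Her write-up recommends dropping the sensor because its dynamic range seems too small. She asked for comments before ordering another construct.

The sensor may have had nothing to report. With GCaMP3, wild-type adults straight from food can give an essentially flat average after such a pulse. Her test assumes that a smaller response would survive feeding, whereas time off food can be a prerequisite for seeing one at all. Results are mixed between labs, and a different indicator might reveal weaker signals, so she needs her own fed and starved comparison.

She should hold separate groups on food-free plates and test at 0, 15, 30, 60 and 120 minutes, logging chip time as part of the interval. For at least ten animals per condition, she should compute (F − F₀)/F₀ from a fixed baseline and compare removal peaks with buffer-only switches. Odor-free recordings will reveal spontaneous activity from longer starvation.

Starved wild-type GCaMP3 animals in the same session will verify odor delivery. If those respond while equally starved red-sensor animals stay flat, she has reason to doubt the new line. Stronger odor is unlikely to substitute for this test.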